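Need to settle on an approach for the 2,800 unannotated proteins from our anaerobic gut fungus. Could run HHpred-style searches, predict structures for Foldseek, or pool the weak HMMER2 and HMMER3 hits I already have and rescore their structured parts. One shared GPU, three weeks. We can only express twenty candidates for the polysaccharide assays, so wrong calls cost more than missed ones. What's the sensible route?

I'd use HHpred-style searches to make a shortlist, then predict structures for those and confirm with Foldseek. That saves the shared GPU for the proteins that matter. Use your weak HMMER hits only to nominate candidates, since the two versions make correlated errors and rescoring would need its own benchmark.

1. On days 1 to 3, run dbCAN, SignalP and DeepTMHMM on everything. Prioritise secreted proteins, especially those with fungal dockerins or carbohydrate-binding modules, or induced on plant material if you have expression data. An unknown domain attached to a dockerin is a particularly good bet.
2. On days 3 to 9, build alignments with two or three HHblits iterations and search PDB70 and Pfam on CPUs, priority proteins first. Mask repetitive linkers, and add homologues from other gut fungi in MycoCosm to deepen thin alignments. Keep hits above roughly 95% probability that cover at least 70% of the template domain.
3. On days 9 to 16, run ColabFold on the best 200 or so, with alignments prepared beforehand. Include dockerin-bearing unknowns even without hits. Search domains with mean pLDDT above 70 in Foldseek, looking for E below 0.001 and a TM-score above 0.5.
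4. Spend the remaining days inspecting the top forty. Require agreement between the methods, correctly placed catalytic residues and a plausible substrate cleft, because a TIM barrel or jelly roll alone says little about activity. Choose twenty, with no more than two or three per family.

If GPU access dries up, Foldseek with ProstT5 searches straight from sequence, leaving only the finalists to fold. If most alignments are too shallow, try ESMFold on the secreted set, though expect fewer confident models.

Before ordering, check gene models against transcripts and codon-optimise, as these genomes are extremely AT-rich. For E. coli, drop the signal peptide and dockerins. Assay against a panel of polysaccharides, since remote homology predicts the fold much better than the substrate.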